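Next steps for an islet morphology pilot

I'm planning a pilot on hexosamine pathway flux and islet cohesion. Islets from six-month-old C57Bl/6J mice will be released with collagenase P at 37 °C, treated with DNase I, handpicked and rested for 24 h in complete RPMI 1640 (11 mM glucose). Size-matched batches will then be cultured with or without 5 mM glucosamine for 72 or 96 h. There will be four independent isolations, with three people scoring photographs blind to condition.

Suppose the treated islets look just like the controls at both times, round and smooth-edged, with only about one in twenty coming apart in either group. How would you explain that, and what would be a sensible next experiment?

A beta cell in this experiment loses much of its surrounding matrix to collagenase, then has a day to recover while remaining attached to its neighbours through cadherins. When glucosamine arrives, it enters readily through GLUT2 and, once phosphorylated, joins the hexosamine pathway below the rate-limiting enzyme, GFAT. UDP-GlcNAc should rise within hours, leaving several days for adhesion proteins to turn over.

The same exposure can consume ATP and stress the endoplasmic reticulum, so dying cells could mimic a specific loss of adhesion. That would matter if treated islets fell apart more often than controls. With about 5% disintegrating in both groups, there is no excess for toxicity to explain, although smooth outlines do not prove that every cell is healthy.

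The cell also sees 11 mM glucose throughout, which supports baseline flux and competes with glucosamine for phosphorylation. This could reduce the contrast between groups, but is unlikely to erase it at 5 mM glucosamine, given the bypass of GFAT. Finally, an islet resting in a dish experiences very little force. Its contacts could weaken moderately and still hold it round, so photographs will mainly detect severe failure.

The likeliest explanation is that 5 mM glucosamine does not grossly disrupt cohesion within 96 h under these conditions, with the one in twenty reflecting ordinary isolation and culture damage. A sensible next experiment would repeat the exposure with fresh medium daily, confirm increased UDP-GlcNAc or protein O-GlcNAc, and measure viability alongside a graded challenge, such as cell release during standardised pipetting in low calcium. EGTA-treated islets would provide a positive control. If flux rises and viable islets resist dispersal as well as controls do, the negative result extends to subtler changes in cohesion.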